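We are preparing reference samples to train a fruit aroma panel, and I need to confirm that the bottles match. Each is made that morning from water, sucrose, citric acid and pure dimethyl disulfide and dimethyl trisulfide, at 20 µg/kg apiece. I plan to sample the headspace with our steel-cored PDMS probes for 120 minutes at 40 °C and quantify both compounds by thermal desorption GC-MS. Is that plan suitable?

Yes, go ahead with your probes. Steel-cored samplers become a concern when a sample contains methanethiol, which they can miss and might convert into extra polysulfide. Your recipe contains no thiol, and you are measuring only the two sulfides you added. A PDMS probe is adequate for that, and is often more repeatable than combining a thin film with a stir bar.

Condition the probes as the supplier directs and run a blank. Put 3 g from each bottle into a 20 mL vial with internal standard, seal it, and expose the probe at the same headspace depth every time. Keep your 120 minutes at 40 °C and your normal desorption program.

Prepare calibrants in the same sugar and acid solution, bracketing 20 µg/kg. Analyze each bottle in triplicate, then compare the differences between bottles with the replicate scatter and your panel's tolerance.

Reports on sampler performance are mixed from lab to lab, so confirm accuracy and repeatability with an independently prepared standard at your target concentration. If that passes, take the bottle results at face value.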